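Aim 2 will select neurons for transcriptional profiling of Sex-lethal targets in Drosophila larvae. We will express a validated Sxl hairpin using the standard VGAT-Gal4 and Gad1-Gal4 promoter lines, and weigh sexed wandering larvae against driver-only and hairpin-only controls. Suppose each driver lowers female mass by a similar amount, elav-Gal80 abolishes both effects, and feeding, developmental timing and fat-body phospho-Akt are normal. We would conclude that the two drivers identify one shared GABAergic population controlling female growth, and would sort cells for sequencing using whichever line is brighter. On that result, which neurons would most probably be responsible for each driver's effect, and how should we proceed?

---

The natural reading is that two GABAergic drivers with one phenotype mark the same neurons. Could they instead reach that phenotype through different cells? They could. These lines use promoter fragments, which need not reproduce native expression. Similar losses of mass say little about cell identity.

What do the controls exclude? Rescue by elav-Gal80 makes a gut or fat-body source unlikely. The parental controls cover insertion effects, and the hairpin is validated. None of this shows that the responsible neurons make GABA.

Which other neurons could change body mass? My first suspects are the insulin-producing cells. There are only about seven per brain lobe, so stray expression there is easily missed in a broad pattern. They are neurons, so elav-Gal80 would protect them too. Does normal phospho-Akt clear them? I don't think so. It samples one tissue at one time, whereas final mass sums all of larval growth. These cells also release several peptides, and growth can change with normal feeding and timing.

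Which line would reach them? Your results cannot tell me. I lean toward VGAT-Gal4, but that is a judgment about the reagent and needs checking. My best guess is that VGAT-Gal4 acts through the insulin-producing cells, while Gad1-Gal4 acts through separate, probably GABAergic neurons. I am much surer that a shared population is unproven, and that choosing by brightness risks sequencing the wrong cells.

Before sorting, I would stain both reporter patterns for Dilp2 in early and late larvae. Then I would repeat each knockdown with Gal80 confined to the insulin-producing cells. If that rescues only one driver, profile those cells and the other driver's neurons as separate populations.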